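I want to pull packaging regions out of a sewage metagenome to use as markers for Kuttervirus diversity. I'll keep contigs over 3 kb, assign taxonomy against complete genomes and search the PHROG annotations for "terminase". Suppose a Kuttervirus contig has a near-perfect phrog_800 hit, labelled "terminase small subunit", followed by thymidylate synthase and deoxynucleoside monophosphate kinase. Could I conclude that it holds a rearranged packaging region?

Best answer. A keyword search selects things by what they have been called. When the wording is copied from a reference family, the search collects that family's naming errors too, and no closeness of match will reveal them.

Your only evidence for packaging is the phrog_800 label, while both neighbours point to DNA precursor synthesis. A fragment also hides the most useful clue, which is that complete Kuttervirus genomes carrying this gene have an ordinary terminase pair far away. You would probably be reporting a rearrangement that never happened, and pooling two unrelated loci as one marker.

The protein also matches deoxynucleoside kinase structures. With role, context and structure all against it, the September 2021 label is probably wrong and should be overridden, however good your hit. See which release you have, since later ones may differ. Then compare the profile with pdb70, checking for broad coverage, and align the contig to a complete relative, where it should fall among the nucleotide metabolism genes. If both checks agree, annotate a putative deoxynucleoside kinase, drop the contig from your packaging set, and take your markers from the adjacent terminase pair.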